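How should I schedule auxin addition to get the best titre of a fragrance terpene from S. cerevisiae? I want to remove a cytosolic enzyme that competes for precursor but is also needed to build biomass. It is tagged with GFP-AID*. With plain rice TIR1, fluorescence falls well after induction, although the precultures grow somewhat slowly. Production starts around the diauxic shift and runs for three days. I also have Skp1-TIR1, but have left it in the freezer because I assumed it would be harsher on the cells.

Settle the receptor before optimizing the schedule, and take that fusion out of the freezer. The assembly argument and the fission yeast precedent suggest that it should be harsher, but in S. cerevisiae it can be gentler. Plain TIR1 may remove about a third of a target without auxin. The fusion tends to preserve the baseline and needs roughly three hours for cytosolic depletion, against about two. That delay is small in a three-day run, whereas an enzyme shortage throughout growth could affect every titre you compare.

1. Build matched tagged strains with plain TIR1, Skp1-TIR1 and no receptor. Use the same medium-strength promoter for both receptors, since strong expression encourages leak.

2. Measure background-subtracted fluorescence F without auxin. Calculate leak = 1 − F(receptor)/F(no receptor). Normalizing each strain only to its own starting value would hide this loss.

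3. Compare uninduced growth, product and, if possible, enzyme abundance with an untagged strain. The tag can cause trouble even with the fusion, and healthy growth does not clear it. If needed, move it to a terminus that is dispensable for function, or try capping the degron's outer end with Cup1.

4. Add 1 mM NAA in early log phase and follow F(t)/F(0) for several hours. Treat the receptor-free strain as well, because NAA can lower GFP signal by itself.

5. Keep the least leaky design that depletes the enzyme in time. This will probably be the fusion.

6. With that strain, compare final titres after induction before and after the diauxic shift, including an uninduced culture. Removing a competing enzyme tends to work best early. However, if depletion stops growth before the production pathway is on, you could lose half the titre or more, so record biomass too.

The receptor ranking rests on GFP reporters under few conditions, and its mechanism is unknown. Treat these times as starting estimates, and rely on steps 2 and 4 for your enzyme.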